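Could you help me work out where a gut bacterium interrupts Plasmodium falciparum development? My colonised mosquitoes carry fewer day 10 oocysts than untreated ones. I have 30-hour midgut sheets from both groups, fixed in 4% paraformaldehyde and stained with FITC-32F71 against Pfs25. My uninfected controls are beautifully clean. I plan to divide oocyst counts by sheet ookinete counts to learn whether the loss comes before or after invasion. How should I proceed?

Paraformaldehyde appears to stop 32F71 recognising ookinetes, so even heavily invaded sheets can look empty. Your denominator may be meaningless, and clean negatives cannot expose that.

First, divide known infected material and compare your fixation with no fixation. Then sample both groups afresh. Count bloodmeal ookinetes with 32F71 on air-dried smears given two minutes in ice-cold acetone. Locate invaders at 28–32 hours in Giemsa-stained serial sections. Count early oocysts with 32F71 on intact, unfixed guts at 56–62 hours. Look for the stage at which the groups diverge.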